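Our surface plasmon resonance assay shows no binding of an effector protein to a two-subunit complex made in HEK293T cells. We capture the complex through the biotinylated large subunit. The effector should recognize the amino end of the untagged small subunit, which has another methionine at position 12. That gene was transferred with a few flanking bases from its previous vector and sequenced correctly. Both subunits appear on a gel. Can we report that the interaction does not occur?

A correct coding sequence does not guarantee a complete protein. Leftover upstream bases may favor a start at methionine 12, giving mostly a subunit that assembles but lacks the binding site. Reclone without them, keeping the native second residue and an untagged terminus, and make a control starting at methionine 12. Compare old, new and control complexes on the sensor and on a gel resolving the roughly 1.2 kDa difference. Many leaders do no harm, but trust the negative only once the subunit runs as one band above that control.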